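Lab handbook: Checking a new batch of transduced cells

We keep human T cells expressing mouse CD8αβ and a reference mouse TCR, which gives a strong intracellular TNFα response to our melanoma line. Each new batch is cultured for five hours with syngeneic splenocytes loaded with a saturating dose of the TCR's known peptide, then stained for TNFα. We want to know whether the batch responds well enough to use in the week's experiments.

Use the usual TNFα stain. That readout becomes unreliable when the question is whether a TCR recognizes the splenocytes' own antigens, which may stimulate too weakly to induce much cytokine while still triggering degranulation. Such a counterscreen needs CD107a. Here the targets carry a saturating dose of a known agonist, so antigen is not limiting.

1. Plate the batch with loaded splenocytes and with medium alone, because spontaneous cytokine production varies between batches.
2. Put irrelevant-TCR cells on the same targets to measure nonspecific activation, and include a previously accepted batch to show that loading and staining worked.
3. Add brefeldin A after one hour so that TNFα accumulates inside the cells.
4. Stain at five hours and gate on live human cells expressing mouse TCRβ and mouse CD8, since untransduced cells would dilute the response.
5. Subtract the higher negative control and compare the result with the accepted batch. If the controls work, a flat response points to faulty cells.

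Record a passing batch as functional. This check makes no claim about tumor specificity.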